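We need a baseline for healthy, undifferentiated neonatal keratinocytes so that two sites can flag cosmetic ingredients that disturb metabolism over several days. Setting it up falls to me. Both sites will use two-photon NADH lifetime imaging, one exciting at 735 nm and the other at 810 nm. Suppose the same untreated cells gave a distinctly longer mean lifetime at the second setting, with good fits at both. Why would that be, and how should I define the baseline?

I should expect that gap. These cells read about half again as long at 810 nm as at 725 nm with no change in metabolism, so a pooled baseline could flag harmless ingredients.

Keratin is the leading explanation. In solution it emits in NADH's band with a lifetime near 1.5 ns, which a two-component fit would absorb as bound NADH. Bound NAD(P)H, with some other emitter taking over at longer wavelengths, remains an untested alternative. Silencing keratin 5 or 14 wouldn't decide it or give me a correction, because the resulting shorter lifetime could also reflect changed metabolism.

I'll have each site locate the onset by measuring fixed positions in live monolayers at 725, 750, 780 and 810 nm, with equal power and pulse width and comparable counts. Fibroblasts will share the buffer, and a closing 725 nm image will check for damage.

Then we'll try one shared wavelength in 720–750 nm, below that onset, detecting near 470 nm. Since better accuracy in cells remains to be demonstrated, I'll build the baseline from apparent ratios and send flagged ingredients for respirometry.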